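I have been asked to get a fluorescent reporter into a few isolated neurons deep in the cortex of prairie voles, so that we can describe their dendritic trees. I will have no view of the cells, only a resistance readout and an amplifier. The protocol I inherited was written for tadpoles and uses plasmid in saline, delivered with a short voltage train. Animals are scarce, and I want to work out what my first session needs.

My signal will arise when a membrane obstructs the tip, which happens whether or not the cell later expresses anything. In mice, saline can give good contacts without labelling, so I cannot assume the tadpole recipe transfers. I will put the plasmid in potassium gluconate internal solution instead. I will stop at an 8–10% resistance rise, inject brief currents into silent cells, and electroporate only those that spike. The evidence is limited to one laboratory's mouse cortex work, so I will inspect two or three vole brains before committing more.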